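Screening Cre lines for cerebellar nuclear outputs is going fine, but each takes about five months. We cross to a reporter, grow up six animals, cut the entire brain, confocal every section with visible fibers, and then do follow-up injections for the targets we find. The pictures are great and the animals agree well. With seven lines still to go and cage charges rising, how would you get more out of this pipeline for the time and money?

I'd drop the reporter cross and inject a strongly expressing Cre-dependent AAV directly into the cerebellar nuclei of adult Cre mice. That should take six to eight weeks per line. It also identifies the axons' source, whereas a cross labels every cell that ever expressed Cre. You may gain targets too, since a reporter can show dense pathways beautifully yet miss thin or scattered axons in every animal.

1. Start with two or three animals per line, and add more only for promising lines or small or missed injections.
2. Inject about 50 to 100 nL per nucleus on one side and wait three to four weeks. A vector carrying both a cell fill and tagged synaptophysin distinguishes terminals from passing fibers.
3. Cut at 50 microns, mount every third or fourth section, and store the rest in cryoprotectant.
4. Survey both sides of the whole brain on a slide scanner or widefield, including regions with no visible incoming tract, saving the confocal for a few fields per target.
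5. Reserve follow-up injections for targets you intend to pursue.
6. Run two or three lines at once, and retire rejected colonies promptly, freezing sperm from any you can't reorder.

Include one finished line in the first batch as a benchmark. If the virus reveals extra targets, revisit the other finished lines. Check each injection for labeled Purkinje or vestibular neurons, which would add their own projections. Spare Cre-positive adults from your existing colonies could get you started now. Keep the cross only where developmental expression is itself the question.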